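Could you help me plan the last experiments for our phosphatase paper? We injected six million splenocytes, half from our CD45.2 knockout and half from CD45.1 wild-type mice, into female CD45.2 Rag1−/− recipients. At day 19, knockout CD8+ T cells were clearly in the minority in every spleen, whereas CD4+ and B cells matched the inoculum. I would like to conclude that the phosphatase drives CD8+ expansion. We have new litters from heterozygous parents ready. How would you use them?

Use the wild-type pups as donors alongside the knockouts, because your conclusion depends on how their cells fare. Even with two normal donors, CD45.1 CD8+ cells can gain a two- to tenfold lead in these hosts while CD4+ and B cells remain balanced. The bias is reproducible, so neither the selectivity nor the agreement between spleens implicates your phosphatase. Here is my plan.

1. Prepare one CD45.1 suspension and split it. Add knockout cells to one half and wild-type CD45.2 littermate cells to the other. Give six million cells to females from the same host colony, and harvest both arms on day 19. Include both arms every time.

2. Stain both inocula, recording the donor ratio separately for CD8+, CD4+ and B cells. For each spleen and lineage, compute L = log2(final ratio/injected ratio), always with CD45.2 over CD45.1.

3. Subtract the littermate arm's mean L from the knockout arm's, and give a confidence interval with experiment as a block. This treats background and gene effects as multiplying. If both arms fall equally, you have no evidence of a defect, however steep the fall.

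4. Let the scatter in your controls set the size of later groups. Please don't borrow a correction factor. The bias is variable and unexplained, and the evidence is confined to one laboratory, tissue and time point. Moving to CD45.1 hosts is also an untested remedy.

5. If the knockout does worse than its littermates, breed it onto CD45.1 and see whether the deficit follows genotype. Putting CD45.2 knockout and wild-type cells into separate hosts is quicker, but could miss a purely competitive defect.

6. Before writing "expansion," count recovered cells and assay division and death. Ratios can move without net growth.

Until then, the manuscript should call the CD8+ skew confounded with congenic background and report no detectable effect on CD4+ or B cells in this assay.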